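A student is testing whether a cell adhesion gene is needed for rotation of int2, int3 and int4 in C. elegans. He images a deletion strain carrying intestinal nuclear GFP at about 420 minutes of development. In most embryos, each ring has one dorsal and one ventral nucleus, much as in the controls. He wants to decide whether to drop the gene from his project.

**1. What is wrong with the usual practice of counting dorsal/ventral nuclear pairs?**

It assumes that nuclei report where their cells lie. Cells that stay left and right can still hold their nuclei dorsally and ventrally, so even a nearly universal failure can look mild. He cannot yet drop the gene.

**2. What should he measure?**

He should image intestinal and general membrane reporters in different colours and view each ring in cross-section. The ventral neurons and the hypodermis between the dorsal muscle quadrants mark the midlines. Rotation requires both cell boundaries to have moved off these marks in the same rotational direction, leaving a dorsal cell and a ventral cell. One displaced boundary does not count. Stage-matched wild type provides the baseline, while unc-6 embryos should almost always fail at int3 and int4.

**3. Is a ring that passes this test normal?**

It may have turned backwards. He must follow the original right cell from before 340 minutes, imaging roughly every eight minutes. Normally it travels over the top, clockwise from the anterior.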